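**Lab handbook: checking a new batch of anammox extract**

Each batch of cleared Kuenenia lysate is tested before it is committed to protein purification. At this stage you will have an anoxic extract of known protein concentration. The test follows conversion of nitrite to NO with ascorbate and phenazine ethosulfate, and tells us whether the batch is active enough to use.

1. Prepare anoxic 200 mM phosphate, pH 6.2, containing 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Greater acidity or excess ascorbate encourages abiotic nitrite loss.
2. Add extract to 20–40 µg protein per mL, then 0.5 mM nitrite. Include extract-free blanks to measure background.
3. Seal 0.3 mL per 20 mL vial. The generous headspace improves activity, probably by taking up inhibitory NO.
4. **Put the vials in a stationary rack at 30 °C in darkness. Do not shake them.** Despite aiding gas transfer, shaking can lower activity and make a good batch look poor. NO should leave this shallow layer within minutes anyway.
5. Measure nitrite repeatedly over two to four hours, because half an hour consumes too little for a dependable slope.
6. Divide the linear, blank-corrected rate in µM/s by protein in mg/mL. Crude extract should give roughly 0.7 nkat/mg.

Step 4 rests on limited evidence, and its mechanism is unknown. Change it only if parallel shaken and unshaken replicates, each with blanks, show that shaking helps.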